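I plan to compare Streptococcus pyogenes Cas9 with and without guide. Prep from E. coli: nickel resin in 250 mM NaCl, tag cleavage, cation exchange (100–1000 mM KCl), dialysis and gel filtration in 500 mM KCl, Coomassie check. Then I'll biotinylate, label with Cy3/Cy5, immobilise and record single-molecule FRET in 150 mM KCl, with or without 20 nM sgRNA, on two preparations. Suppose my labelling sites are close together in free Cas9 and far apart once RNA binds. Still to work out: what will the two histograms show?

Let's start with what we measure, which is the share of emission coming from Cy5 after exciting Cy3. Close dyes give high FRET and distant dyes give low FRET, so we need to ask whether anything else could set those levels.

First, is our free Cas9 really free? It could pick up E. coli RNA, which Coomassie would miss, and might then look partly loaded before we add guide. To erase the contrast, most molecules would have to keep that RNA throughout purification. Nickel resin in 250 mM NaCl might let some through, but cation exchange with a salt gradient separates nucleic acid well, and gel filtration in 500 mM KCl helps further. We should expect a small minority at worst, and an A260/A280 near 0.6 would confirm it.

Second, missing or bleached Cy5 also gives apparent low FRET. If the guide did nothing, we would see that near-zero peak equally in both samples, with the high peak unchanged. It cannot plausibly mimic a guide-dependent shift, and we can remove it by keeping molecules whose Cy5 responds to direct excitation.

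Third, is 20 nM guide enough? Cas9 binds sgRNA with roughly nanomolar or tighter affinity, and the immobilised protein is too sparse to deplete it, so most active molecules should load after several minutes.

So we expect a mainly high-FRET histogram without guide and a clear shift to low FRET with guide, in both preparations. The free peak may be broader because the protein is flexible, and a small high-FRET remainder may persist with guide from molecules that fail to load.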